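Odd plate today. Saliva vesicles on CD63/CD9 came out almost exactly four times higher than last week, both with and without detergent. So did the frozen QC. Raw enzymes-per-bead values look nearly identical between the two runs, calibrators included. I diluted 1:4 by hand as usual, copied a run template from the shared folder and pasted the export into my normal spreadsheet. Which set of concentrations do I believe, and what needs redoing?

Believe last week's concentrations, provided that run's QC was in its usual range. Matching enzymes-per-bead values mean the assay behaved the same, so the error is in the calculation. Most likely the copied template already applies a dilution factor of 4 and your spreadsheet applied it again.

Check in this order:

1. Compare the dilution factors in the two exports. If today's says 4 and last week's says 1, remove one of today's two corrections.
2. If those match, compare the assigned calibrator concentrations. A template with values four times too high would give the same result, so enter the right ones and refit.
3. If the exported concentrations agree between runs, look for a shifted column or an extra multiplication in the spreadsheet.

To confirm, read one sample off the curve using the true calibrator concentrations and multiply by four once. This also catches the less likely case that last week's numbers were never corrected.

Nothing needs redoing at the bench, and your ratios with and without detergent are unaffected. Recalculate today's results, confirm the QC passes, and keep the original export with a note of the correction. Then save your own template so the dilution is applied in only one place, and check any other runs where you used the shared one.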